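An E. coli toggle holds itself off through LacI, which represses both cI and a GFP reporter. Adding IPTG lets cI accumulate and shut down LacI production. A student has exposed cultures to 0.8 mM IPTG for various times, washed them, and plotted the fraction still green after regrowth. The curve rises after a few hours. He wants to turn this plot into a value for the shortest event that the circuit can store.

Consider a simplified model of each point. During a pulse at concentration c, cI is made at rate a(c) and lost with rate constant k. Starting near zero, its level is x(t) = S(c)[1 − exp(−kt)], where S(c) = a(c)/k. A cell remembers if x passes a threshold H before washout. The required time is therefore

T(c) = −ln[1 − H/S(c)]/k.

Continuous induction succeeds whenever S exceeds H, however narrowly. Yet a narrow margin makes T very long. Raising c can then shorten T severalfold with k unchanged, until production saturates. The student's plot supplies only T at 0.8 mM, so it cannot establish an intrinsic limit.

This mechanism is plausible but unproven, so he must measure the dependence. He should combine 0.8, 2, 4 and 8 mM with 15, 30 and 60 minutes and one reliably long exposure. After two washes and several inducer-free doublings, T is the shortest duration reaching his chosen switched fraction. He should increase c until T stops falling or growth suffers, then report T with concentration, fraction and time since washout.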